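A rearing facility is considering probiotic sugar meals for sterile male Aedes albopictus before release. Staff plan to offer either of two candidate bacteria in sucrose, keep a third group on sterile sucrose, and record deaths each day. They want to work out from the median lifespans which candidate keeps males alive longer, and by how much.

Every lifespan comes from a meal and a cage together. Let M(A) be median survival when meal A is the only drink, and let G(A) be the change when separate water is supplied. Define the same quantities for meal B.

Without water, the measured gap is M(A) − M(B).

With water, it is M(A) − M(B) + G(A) − G(B).

Treating all cages alike therefore cancels the water effect only if G(A) equals G(B). In female Aedes aegypti fed dense Serratia marcescens, that equality can fail badly: G is a few days for a virulent wild type and close to two weeks for an attenuated derivative. For sterile males on probiotics, the gains have to be measured.

Neither setup alone reveals G, because G is the difference between them. It follows that one cohort must be split across A, B and sterile sucrose, each with and without water, in replicate cups. Report both gaps, and subtract one from the other to estimate G(A) − G(B).

The facility should start with all six groups, and drop a setup only if water alters neither survival nor the gap.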